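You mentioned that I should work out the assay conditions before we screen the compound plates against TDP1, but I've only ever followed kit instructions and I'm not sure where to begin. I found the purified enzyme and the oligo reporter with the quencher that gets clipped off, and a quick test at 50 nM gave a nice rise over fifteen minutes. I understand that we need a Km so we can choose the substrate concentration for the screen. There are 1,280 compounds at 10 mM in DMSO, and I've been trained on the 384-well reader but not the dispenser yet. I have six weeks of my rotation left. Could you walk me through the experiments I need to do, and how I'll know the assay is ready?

Start with an enzyme titration, then measure Km and run a test plate. Allow three weeks, and book dispenser training now.

Try 20 µL reactions in black plates with 50 mM Tris pH 7.5, 80 mM KCl, 2 mM EDTA, 1 mM DTT and 0.01% Tween-20, or add Tween to your working buffer. Test twofold enzyme dilutions against 50 nM reporter, including no-enzyme and fully cleaved controls. Choose one giving about 10% cleavage in twenty minutes.

Next, run eight reporter concentrations from 10 to 1,280 nM in triplicate. Fit the initial slopes to the Michaelis-Menten equation, extending the range if they don't plateau. Screen at or just below Km to catch competitive inhibitors, after rechecking linearity and tolerance of 0.1 to 1% DMSO.

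Then dispense half a plate with enzyme and half without. Calculate Z′ as 1 minus three times the summed standard deviations divided by the difference between means. You're ready when it exceeds 0.5 on two days, without edge effects.

At 10 µM (0.1% DMSO), your library fills four plates with DMSO-matched controls, so a multichannel will do if training slips. Preincubate compounds with enzyme for fifteen minutes, add reporter and measure slopes, which helps with fluorescent compounds. Save two weeks for dose responses and for testing hits against cleaved reporter to expose quenchers.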